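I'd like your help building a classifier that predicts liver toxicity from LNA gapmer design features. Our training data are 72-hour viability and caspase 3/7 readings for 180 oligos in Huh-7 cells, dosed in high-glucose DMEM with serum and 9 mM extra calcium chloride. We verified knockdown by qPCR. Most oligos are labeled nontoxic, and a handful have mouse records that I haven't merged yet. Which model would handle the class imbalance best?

Check the labels before choosing a model, because some of that imbalance may come from the medium. Glucose lets hepatoma cells survive mitochondrial injury through glycolysis. A hepatotoxic gapmer can therefore silence its target yet score as harmless, and your classifier would learn the error.

Start with the oligos that have mouse records, making sure both toxic and tolerated ones are represented. Retest them up to 2–3 µM in glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂, beside matched glucose wells. Galactose makes mitochondria essential for ATP supply and can expose much stronger death and caspase responses. Sample days two through five, expressing blank-corrected signals relative to oligo-free wells of the same medium.

This calibration matters because general predictive accuracy for gapmers is unknown. If untreated cultures stay healthy and the known classes separate, fix the timing and cutoffs, rescreen the library and relabel from the galactose curves. Then try class-weighted, regularized logistic regression, holding out related sequences together.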